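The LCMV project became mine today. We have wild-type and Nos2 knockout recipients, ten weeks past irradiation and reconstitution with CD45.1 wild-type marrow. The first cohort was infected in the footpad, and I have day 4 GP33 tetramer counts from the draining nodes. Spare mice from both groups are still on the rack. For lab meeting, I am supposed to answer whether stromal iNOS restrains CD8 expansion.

I should hold off on the tetramer comparison until I know that both kinds of recipient enlarge their nodes. A count reflects how many precursors were recruited as well as how often they divided. Irradiation combined with host iNOS deficiency can prevent lymphocyte trapping, which could turn an expected increase into a decrease.

The spare mice can supply infected and uninfected animals for each host type, and I'll run unirradiated wild types and knockouts beside them. Within every group, I'll divide infected by uninfected geometric mean cellularity, then repeat with bystander lymphocytes alone. The group-by-infection interaction on log counts, with its confidence interval, will tell me how much swelling differs. Normal swelling in intact knockouts cannot vouch for the irradiated ones.

If trapping is comparable, and knockout recipients show an increase matching intact knockouts, that supports suppression by radioresistant cells. If their ratio sits near one while controls swell, my slide will say "unresolved," and plotting percentages won't rescue it. The defect rests on limited evidence, so I won't assume either outcome.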